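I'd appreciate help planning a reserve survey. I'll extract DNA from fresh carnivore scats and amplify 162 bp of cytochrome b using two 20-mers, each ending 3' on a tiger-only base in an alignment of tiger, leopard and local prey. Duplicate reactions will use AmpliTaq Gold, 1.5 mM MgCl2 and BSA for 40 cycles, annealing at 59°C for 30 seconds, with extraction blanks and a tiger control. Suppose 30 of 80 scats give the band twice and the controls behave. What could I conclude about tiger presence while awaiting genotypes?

Your tiger control shows that the assay detects tiger, and your blanks argue against laboratory contamination. Field scats differ from both in containing prey DNA and possibly another predator's DNA, so the main question is whether those could give the band. Duplicates would not cancel that error, because a cross-reacting template could amplify twice.

A single 3' mismatch can sometimes be extended, particularly over 40 cycles. Here, though, leopard or prey DNA must get past a terminal mismatch at both primers before it yields a freely amplifiable product, and those penalties multiply. AmpliTaq Gold cannot proofread the mismatches away, while the hot start, modest magnesium and 59°C annealing all favour discrimination. Carnivores missing from your alignment, such as dholes or bears, are less certain, but they would probably carry additional mismatches. An occasional false band is conceivable, yet overturning presence would require all 30 to be false. That would take systematic cross-reaction, which is unlikely with this design. Running known leopard DNA and sequencing a few bands would be an inexpensive confirmation.

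Your control is also probably cleaner and more intact than scat DNA, so its success doesn't guarantee that every tiger scat amplifies. Fresh material, a short mitochondrial target and BSA should keep such losses modest. They would make you undercount tiger scats, which does not weaken the evidence from the positives.

You could reasonably conclude that tigers are present and have recently used the sampled area, with 30 of 80 scats, about 38%, identified as tiger by PCR. Describe the other 50 as having no confirmed tiger detection, since they may include failed tiger samples as well as other species. You cannot yet infer numbers or residency, because a few animals could have left all 30. Map the positives now and prioritise them for genotyping to establish the minimum number of individuals.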